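The sucrose preference test is meant to measure a mouse's enjoyment of sweetness, as the share of its drinking that comes from a sugared bottle. But an unaccustomed injection can increase water drinking, probably through stress, and that share drops with sugar intake unchanged.

X-ray measurements of tendon express stretch relative to collagen's starting repeat distance. The glycating agent methylglyoxal shortens that distance, so treated fibrils look more extensible even when they end at the same spacing as controls. In both cases, the intervention has moved the benchmark.

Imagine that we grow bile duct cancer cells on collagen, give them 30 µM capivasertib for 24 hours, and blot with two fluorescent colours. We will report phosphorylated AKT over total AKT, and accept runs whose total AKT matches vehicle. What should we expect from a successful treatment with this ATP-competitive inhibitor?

Our benchmark, like total drinking or starting spacing, is exposed to the intervention. Should it shrink, the ratio will exaggerate any gain in pAKT, and we will reject a run that worked.

Analogy can't give us the direction, but such treatment is known to be able to lower total AKT in gallbladder cells, so suspect it here. Expect less phosphorylation of downstream S6, steady actin, and possibly less AKT. Usually pAKT rises, even though the drug-bound kinase is inactive, but establish its direction in about three pilots. Quantify each band against actin, and accept evenly loaded runs with reduced pS6, confirmed by pPRAS40, whether total AKT falls or holds.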